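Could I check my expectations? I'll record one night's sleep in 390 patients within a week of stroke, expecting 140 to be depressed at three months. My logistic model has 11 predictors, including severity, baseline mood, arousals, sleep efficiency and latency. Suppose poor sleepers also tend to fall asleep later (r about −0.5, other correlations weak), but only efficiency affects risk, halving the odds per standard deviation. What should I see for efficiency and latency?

Let's start with whether the model can separate two measures from the same night. Time spent falling asleep counts against efficiency, so they overlap, but at r = −0.5 they share only a quarter of their variance. The variance inflation factor is about 1.33, widening standard errors by 15%. We would need correlations nearer 0.9 for serious trouble. With 140 events, we get a standard error of roughly 0.14 per standardised coefficient, against an efficiency effect of −0.69, or about five standard errors.

Then we consider what the recording itself does. Electrodes, adhesive, belts and overnight checks can disturb sleep, delaying onset and lowering efficiency. A shared shift leaves the slopes alone, while uneven disturbance could blur habitual sleep. However, our assumed effect and correlation describe the recorded night, so they already include this.

We should therefore see an adjusted efficiency odds ratio near 0.5 per standard deviation, with a 95% interval of roughly 0.38 to 0.66. Latency should sit near 1.0, with an interval of roughly 0.77 to 1.3, reaching significance only about one time in twenty. Analysed alone, latency will probably look harmful, at roughly 1.4 per standard deviation, but that borrowed association should disappear once we include efficiency.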